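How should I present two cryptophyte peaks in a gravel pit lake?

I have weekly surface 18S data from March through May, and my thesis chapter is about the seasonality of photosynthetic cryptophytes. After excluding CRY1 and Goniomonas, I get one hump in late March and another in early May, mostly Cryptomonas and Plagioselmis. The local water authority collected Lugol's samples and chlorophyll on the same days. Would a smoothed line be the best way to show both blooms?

Before smoothing anything, get those Lugol's bottles, because your photosynthetic curve should come from them. Your exclusions remove only the recognized heterotrophs. Other cryptophytes with no visible chloroplast seem to receive the same genus labels as the algae, and they can be numerous enough to make a hump of their own.

Settle a known volume from each date, then count and size the cryptophytes that contain chloroplasts. For each taxon, multiply cells per milliliter by average cell volume. Plot the total, with reads and chlorophyll in panels beneath it.

If March has many reads but little pigment and few plastidic cells, heterotrophs are a plausible explanation, though gene copy number or a decline in other taxa could contribute. The idea rests on sparse, indirect evidence. You can test it next season with CARD-FISH, using fluorescent probes for all cryptophytes and for CRY1, and noting which cells show chloroplast autofluorescence.

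Don't rescale the reads by one factor, since the mixture changes. If the bottles are gone, caption your line "cryptophyte 18S relative abundance, plastidic and aplastidic combined."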